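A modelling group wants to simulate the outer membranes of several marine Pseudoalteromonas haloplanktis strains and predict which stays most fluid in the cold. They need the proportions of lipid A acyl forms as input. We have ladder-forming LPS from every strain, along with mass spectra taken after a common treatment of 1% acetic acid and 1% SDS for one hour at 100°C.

First verify by silver-stained gel that each treated ladder is dimmer than a one-tenth load of untreated LPS. The reason is that observed lipid equals lipid present multiplied by the share liberated. That share can vary between strains, so normalizing peaks could give the modellers a biased composition. Near-complete liberation limits this bias. For stubborn strains, step both reagents through 2% and then 4%, checking hourly for up to four hours and stopping once the ladder vanishes. Because harsher treatment can itself alter composition, require matching spectra from another LPS batch hydrolyzed in 1 M acetic acid (100°C, 1.5 to 4 hours).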